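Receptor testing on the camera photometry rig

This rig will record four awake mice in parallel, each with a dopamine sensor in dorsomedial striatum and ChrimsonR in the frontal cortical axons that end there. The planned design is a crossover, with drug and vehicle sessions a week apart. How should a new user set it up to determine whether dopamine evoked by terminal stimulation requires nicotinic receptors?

1. Implant optofluid cannulas, so that you can deliver drug where you stimulate and record. Intraperitoneal mecamylamine at 10 mg/kg leaves this response essentially intact and probably misses a nicotinic component, even while cutting visually evoked dopamine by more than half.
2. Collect a 7.5-minute baseline to give each session its own reference. Every 30 seconds, deliver one, three or ten 10 ms pulses of 625 nm light at 5.5 mW, with trains at 20 Hz.
3. Run mecamylamine at 2 µg/µL and 0.06 µL/min for about 10 minutes before recording again. Copy these settings first, since it is unsettled which differences from the injection protocol matter.
4. Make the other crossover session a matching saline infusion in the same mouse, to account for fluid and elapsed time. Expect the drug to leave about 40% of the response at each pulse number.
5. Try an unrelated blocker, such as DHβE, to check for off-target action. If both drugs reduce the response beyond saline, report evidence for a nicotinic component.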